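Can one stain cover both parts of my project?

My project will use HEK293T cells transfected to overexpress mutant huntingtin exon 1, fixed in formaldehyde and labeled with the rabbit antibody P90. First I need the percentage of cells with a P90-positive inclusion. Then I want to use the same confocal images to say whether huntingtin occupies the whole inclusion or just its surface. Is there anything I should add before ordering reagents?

Best answer: Go ahead with P90 alone for the percentage. A cell is positive whether its inclusion looks like a ring or a spot, so that count needs nothing extra.

For the second question, order PHP9, a mouse antibody against huntingtin's proline repeats. In fixed HEK293T cells expressing mutant exon 1, it fills inclusions that P90 shows only as rings, for reasons that remain unexplained. Your P90 images would suggest a surface coat even where the interior holds protein that an antibody can reach.

Incubate with 3–4 μg/ml PHP9 and 0.5 μg/ml P90 together, overnight at 4 °C, and follow with distinguishable anti-mouse and anti-rabbit secondaries. Check background on untransfected cells, then compare the channels in a confocal plane through each inclusion's middle.

PHP9 inside a P90 ring shows that huntingtin extends into the core. Solid staining with both means either can image those inclusions. When both leave a hole, or PHP9 is weak, leave the second question unanswered and move on to another clone or epitope retrieval.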